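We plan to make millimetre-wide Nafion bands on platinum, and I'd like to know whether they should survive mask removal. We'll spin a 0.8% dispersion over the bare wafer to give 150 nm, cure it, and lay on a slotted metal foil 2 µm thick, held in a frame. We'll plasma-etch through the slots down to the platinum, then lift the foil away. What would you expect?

A mask only about ten times taller than a solution-cast film does make me pause. When liquid is cast over low features, it can bury them and dry into a sheet that tears as they are removed. Your film corresponds to around 50 µm of dispersion, which is probably why Nafion liftoff favours 15–20 µm resist.

That trouble requires the mask to be under the liquid, though. Yours goes on top of a film that has already dried and cured, so no Nafion can be cast across its edges.

I'd expect the covered bands to stay in place when the foil comes off. Keep the 2 µm foil, seat it flat for good edge definition, etch until the slots are clear, and lift it away as planned.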